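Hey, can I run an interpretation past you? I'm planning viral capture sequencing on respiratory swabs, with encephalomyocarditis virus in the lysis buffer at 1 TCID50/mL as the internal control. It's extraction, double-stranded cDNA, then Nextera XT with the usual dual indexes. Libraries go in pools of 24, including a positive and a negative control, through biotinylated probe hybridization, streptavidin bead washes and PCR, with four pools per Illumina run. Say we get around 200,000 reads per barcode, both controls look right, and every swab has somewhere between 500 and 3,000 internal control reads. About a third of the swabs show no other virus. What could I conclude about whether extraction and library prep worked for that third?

You could conclude that extraction and library prep worked for those swabs, and report them as valid negatives for the viruses on your panel, within the assay's detection limit.

The control goes in with the lysis buffer, so its RNA has to get through extraction, reverse transcription, second-strand synthesis, tagmentation and capture before you see it. It's also a low-level spike, so a failed extraction or serious inhibition should make it collapse or disappear. Your virus-negative swabs fall in the same sixfold range as everything else, which is unremarkable variation for capture sequencing.

The one way I could see a failed library looking successful is by picking up control reads from its neighbours through index hopping, since they all contain the same virus and are amplified together after capture. But the numbers don't get you there. Misassignment typically affects roughly 0.1 to 2% of reads, and no swab has more than 3,000 control reads to contribute. Even summed over the pool, that would give a failed library a few reads to a few dozen. To reach 500, something like a sixth or more of the control reads would have to carry the wrong barcode, far beyond ordinary hopping.

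So 500 to 3,000 reads reflects real recovery from each sample, and there's no reason to re-extract that third.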